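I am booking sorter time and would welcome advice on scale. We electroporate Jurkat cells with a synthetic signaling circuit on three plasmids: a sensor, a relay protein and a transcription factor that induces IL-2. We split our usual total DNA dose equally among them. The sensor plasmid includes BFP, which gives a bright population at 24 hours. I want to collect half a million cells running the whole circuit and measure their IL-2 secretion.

Most people would sort the blue cells and scale up from their frequency. That would probably fill your tube with incomplete circuits. Electroporation can leave each reporter bright while few cells express the whole set. With a divided dose, be prepared for only about a tenth of expressing cells to have all three, or about a fifth with a full dose of each. Those expectations come from a single, different line under unoptimized conditions, so check them in Jurkats.

First, add spectrally distinct reporters to the relay and transcription factor plasmids. If you are short of channels, merge two genes onto one plasmid. Electroporate each construct alone for unmixing, and leave out each in turn to locate its positive boundary.

Next, try both DNA doses on a small scale, comparing triple-positive yield, geometric mean intensity and cell death. Divide 500,000 by the live triple-positive fraction to get your minimum sorter input.

Finally, collect singlets beyond all three boundaries and recheck their purity. Assay IL-2 from partial and negative cells alongside them.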